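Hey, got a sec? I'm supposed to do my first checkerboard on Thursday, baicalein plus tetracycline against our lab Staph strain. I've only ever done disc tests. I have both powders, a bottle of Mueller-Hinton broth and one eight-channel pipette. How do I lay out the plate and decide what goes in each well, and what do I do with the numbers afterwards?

Get a broth MIC for each compound first, ideally by Wednesday, since discs won't give you the ranges. Try twofold dilutions from 512 µg/mL for baicalein and 64 for tetracycline. Dissolve baicalein in DMSO and tetracycline hydrochloride in water, both fresh and shielded from light.

In a 96-well plate, put 50 µL broth in columns 2 to 10 and 100 µL tetracycline at 32 times its MIC in column 1. Transfer 50 µL serially through column 9, discarding the last 50. Make seven twofold baicalein dilutions in tubes of broth, starting at eight times its MIC, and add 50 µL across rows A to G, highest first. Row H gets broth. Keep final DMSO at 2% or less.

Dilute a 0.5 McFarland suspension 1:100 in broth and add 100 µL per well, bringing both drugs to quarter strength. Row H is now tetracycline alone, column 10 baicalein alone, and H10 your growth control. Use columns 11 and 12 for DMSO and sterility controls. Make a bacteria-free copy too, because baicalein darkens and can precipitate.

Read after 18 hours at 35 °C. For each row's first clear well from the growth side, divide each drug's concentration by its MIC alone and add the two. The lowest sum is your FIC index: 0.5 or less means synergy. Any sum above 4 suggests antagonism, and between is no interaction. Repeat on three days.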